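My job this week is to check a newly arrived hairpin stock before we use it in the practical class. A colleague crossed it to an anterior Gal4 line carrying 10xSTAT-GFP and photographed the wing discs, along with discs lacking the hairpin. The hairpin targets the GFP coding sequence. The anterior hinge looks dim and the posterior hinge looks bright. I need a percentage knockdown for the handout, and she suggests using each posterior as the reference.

A dim anterior beside a bright posterior makes me stop and ask what was silenced. Had it been Stat92E or Domeless, the anterior would have lost the feedback that restrains Unpaired expression. Extra ligand would then stimulate the posterior, potentially changing its fate. I would need to reference each compartment to separate discs, or switch to the truncated receptor that traps ligand.

Here the target is GFP. That removes the readout while leaving the receptor and transcription factor working, so upd regulation is intact. Nothing in this cross should send additional ligand across the boundary, and my colleague's reference is sound.

I will measure background-corrected hinge fluorescence on both sides and calculate R = anterior/posterior for every disc, checking that no pixels are saturated. Since the two sides need not start equally bright, the estimate is:

Percentage knockdown = 100 × (1 − mean R with hairpin/mean R without hairpin).

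That number and its uncertainty can go into the handout as the reduction in GFP fluorescence.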